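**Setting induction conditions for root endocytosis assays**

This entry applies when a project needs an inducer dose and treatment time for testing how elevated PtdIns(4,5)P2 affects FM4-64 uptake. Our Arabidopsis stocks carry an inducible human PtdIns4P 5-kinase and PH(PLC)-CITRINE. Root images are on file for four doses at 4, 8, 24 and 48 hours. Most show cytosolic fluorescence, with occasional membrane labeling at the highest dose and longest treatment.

1. **Base the choice on extracted lipids from every stock.** PH(PLC) may stay cytosolic while PtdIns(4,5)P2 rises enormously. Waiting for recruitment risks rejecting good stocks and overtreating roots.
2. **Label induced and mock samples, including the parent.** Use at least three replicates of three six-day-old seedlings, giving each sample 10 µCi of ³²P-orthophosphate for about 20 hours. Without isotope facilities, arrange phosphoinositide mass spectrometry.
3. **Extract, run thin-layer chromatography, and phosphorimage.** Express PtdInsP2 and PtdInsP relative to total labeled phospholipid to correct for uptake and recovery.
4. **Calculate induced/mock changes in both fractions and PtdInsP2/PtdInsP.** Require reproducible increases in PtdInsP2 and the ratio beyond the parent's. Mock levels should match the parent, since leaky stocks spoil the baseline.
5. **Repeat across doses and times.** Product should climb as substrate drops. Take the shortest adequate treatment, because roots can develop defects within 12 hours.
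6. **Image PH(FAPP1) in a distinguishable color.** A falling membrane/cytosol ratio supports PtdIns4P consumption, though it cannot quantify product.
7. **Report both lipid changes.** Altered uptake could also reflect PtdInsP loss.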